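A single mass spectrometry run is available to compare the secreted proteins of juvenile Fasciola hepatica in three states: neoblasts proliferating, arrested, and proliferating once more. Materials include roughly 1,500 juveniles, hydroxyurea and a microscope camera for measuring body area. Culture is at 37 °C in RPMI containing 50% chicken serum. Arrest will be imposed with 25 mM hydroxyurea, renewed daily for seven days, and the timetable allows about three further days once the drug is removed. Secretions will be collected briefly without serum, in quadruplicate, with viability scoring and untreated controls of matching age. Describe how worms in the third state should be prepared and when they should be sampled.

The camera records body area, and the mass spectrometer records proteins released into the medium. Neither registers neoblast division. Calling the third group proliferating again requires that neoblasts survive the hydroxyurea, resume DNA synthesis after its removal, and do so before secretions are collected. Washing out the drug establishes none of these things.

Hydroxyurea inhibits ribonucleotide reductase reversibly, but cells held with stalled replication for a long time can die or leave the cycle. Seven days at 25 mM could therefore deplete the neoblasts, and three days may be too short for the survivors to recover. Viability scoring will catch dying worms, yet a fluke can remain intact and motile without dividing cells. An increase in area would not settle the matter either, since cells can enlarge and worms can swell or relax. Age-matched controls account for development, serum-free collection limits chicken protein, and quadruplicates measure variation, but all of those could work perfectly while the third group remained arrested.

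With only one run, the state needs to be established before the samples are committed. A thymidine analogue such as EdU would show DNA synthesis directly. It must be obtained in addition to the listed materials, along with access to fluorescence imaging, but it would use only a few dozen of the 1,500 juveniles. The pulse should come late in recovery, so that it reflects activity near collection rather than a brief restart of stalled forks.

Prepare the third group by washing thoroughly after day seven and returning the worms to RPMI with 50% chicken serum at 37 °C, changed daily. Allow the full three days, then rinse, collect secretions alongside the age-matched controls, and freeze them. During the final day, label spare worms from each replicate with EdU, together with untreated worms and some kept in hydroxyurea. If labelled nuclei have clearly returned towards untreated numbers, submit the samples as proliferating again. If they have not, use the run for proliferating versus arrested worms, and describe any third group only as drug withdrawal.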